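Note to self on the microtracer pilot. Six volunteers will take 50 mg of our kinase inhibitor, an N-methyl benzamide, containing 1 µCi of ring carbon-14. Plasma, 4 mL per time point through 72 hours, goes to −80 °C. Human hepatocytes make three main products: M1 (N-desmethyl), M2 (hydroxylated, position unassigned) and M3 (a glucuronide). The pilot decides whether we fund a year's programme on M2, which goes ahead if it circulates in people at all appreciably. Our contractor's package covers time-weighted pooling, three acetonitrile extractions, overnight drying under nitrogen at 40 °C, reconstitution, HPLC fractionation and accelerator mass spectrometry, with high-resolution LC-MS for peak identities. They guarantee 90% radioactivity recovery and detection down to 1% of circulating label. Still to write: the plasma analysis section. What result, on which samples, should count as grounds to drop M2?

We would like to drop M2 if it falls below 1% of label in the pooled plasma, so let us ask how that result could mislead us. Pooling dilutes a brief peak, but time weighting reflects total exposure, which is what we care about. Sensitivity is adequate, since anything under 1% is hardly appreciable. Extraction losses could conceal a small metabolite, but three acetonitrile extractions should recover a simple hydroxylated product well.

That leaves whether M2 survives the workup, and we do not know where its oxygen sits. N-methyl amides are demethylated through an N-hydroxymethyl intermediate, which can be stable enough to circulate and appears as parent plus oxygen. It can also lose formaldehyde to give the N-desmethyl compound, and our hepatocytes make that too. If M2 is this intermediate, a night at 40 °C could convert it to M1. Would the recovery guarantee warn us? No, because the ring label stays in M1. Nor would high-resolution LC-MS, which would correctly identify the M1 in the finished extract. M2 may well be a stable ring hydroxylation product, but we cannot yet stake the programme on that.

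So we should chill and freeze the plasma promptly and reserve an aliquot from every time point for cold extraction without warm drying. We should also spike hepatocyte-derived M2 into blank plasma and carry it through storage and both workups, measuring M2 remaining and M1 formed against the unprocessed material.

We will drop M2 only if it is below 1% of circulating label in each volunteer's time-weighted pool, allowing for measured losses, using a workup that the spike shows preserves it. If the contractor's method passes, its result stands. Otherwise we use the reserved aliquots. I am confident in that rule, whereas absence from unvalidated, dried extracts would be inconclusive.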